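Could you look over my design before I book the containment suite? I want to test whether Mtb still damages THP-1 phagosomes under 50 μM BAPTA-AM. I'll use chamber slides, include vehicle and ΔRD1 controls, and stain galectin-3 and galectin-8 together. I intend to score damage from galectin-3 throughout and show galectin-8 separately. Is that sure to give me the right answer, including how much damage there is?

It's the right design for showing that damage persists, but it can't guarantee a measure of how much. With your cells and dose, galectin-8 stops accumulating on Mtb phagosomes even though they are still injured. Galectin-3 keeps marking them, and its labelling actually increases.

Don't translate that increase into more leakage, since the relationship between the two hasn't been established. Nor will you catch every injured phagosome. Even without chelator, galectin-3 finds fewer than galectin-8 and usually shows up later.

Keep your scoring rule identical across chambers, accepting any galectin-3-positive compartment whatever its galectin-8 status. Then work out the share of those compartments that also have galectin-8. Expect it to collapse with BAPTA-AM, which documents the under-reporting on your own slides. If galectin-3 also drops, or there is too little to count, add a direct leakage assay, with preloaded dextran release as your first attempt.

Book the suite and run it as planned, framing your conclusion around whether damage persists.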